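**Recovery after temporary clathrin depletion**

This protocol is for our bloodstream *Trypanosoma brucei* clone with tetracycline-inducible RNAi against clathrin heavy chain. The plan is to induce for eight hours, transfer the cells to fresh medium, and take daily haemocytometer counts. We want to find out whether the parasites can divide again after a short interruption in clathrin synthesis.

Counts after a wash reflect how many cells survive, when their knockdown ends and how soon they divide. A flat count cannot separate these.

1. **Compare 0, 0.03, 0.1, 0.3, 1 and 3 ng/ml doxycycline with routine induction.** A VSG RNAi line arrests maximally at 0.3 ng/ml, whereas tetracycline takes about 2 ng/ml and is more erratic. Clathrin may need a different dose.
2. **Wash half of each culture at eight hours.** Pick the lowest dose that keeps the unwashed half from growing. This is a practical choice, without any assured gain in survival.
3. **Track counts and clathrin mRNA for at least three days.** VSG cultures regrow after about a day's lag. Whether or not they owe that to reduced drug carryover, you need evidence that your own induction has ended.
4. **Plate tenfold dilutions at washout, beside washed, uninduced cells.** Regrowth can come from a small minority.
5. **Challenge regrown cultures with 1 µg/ml tetracycline.** Renewed arrest argues against resistance. Report recovery if they respond, and call failure permanent only after confirming that washing stopped induction.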